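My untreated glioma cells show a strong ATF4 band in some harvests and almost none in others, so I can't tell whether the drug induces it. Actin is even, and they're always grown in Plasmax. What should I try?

The likeliest cause is that your untreated cells sometimes run short of nutrients before harvest. Plasmax has physiological amino acid and glucose levels, so a dense culture can deplete something within a day or two and induce ATF4 while actin stays even.

I would work through these in order:

1. Standardise density and feeding. Seed by count, harvest at 50 to 70% confluence, and use about 4 to 5 mL per six-well well. Feed the day before and again when dosing, then daily with drug or vehicle for longer treatments.
2. Make harvesting fast and consistent. ATF4 has a half-life of under an hour, so slow handling can lose a real band. Take one plate at a time, rinse once with cold PBS, and lyse directly in SDS buffer with protease and phosphatase inhibitors.
3. Check whether the strong bands track with medium age, supplement batch or serum lot. Glutamine degrades with storage and warming, so use one freshly completed batch per experiment.
4. Test for mycoplasma, since some species consume arginine and can trigger the same response.

The quickest test is to seed untreated cells at low and high density and harvest duplicates 6, 24 and 48 hours after feeding. Refeed an extra dense pair four hours before the last harvest. A band that builds with time and density, then fades on refeeding, points to depletion. Disagreement between duplicates points to handling, while a band throughout suggests the medium or infection.

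Once the baseline is quiet, compare drug with time-matched vehicle at about 2, 6 and 24 hours in three independent experiments. Run a positive control on every gel, such as lysate from cells given 300 nM thapsigargin for four hours, so you can distinguish low ATF4 from a poor blot.

If the western stays erratic, measure the ATF4 targets ASNS, CHAC1 and TRIB3 by qPCR. Record final cell numbers too, because a drug that slows growth spares nutrients and can appear to lower ATF4.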